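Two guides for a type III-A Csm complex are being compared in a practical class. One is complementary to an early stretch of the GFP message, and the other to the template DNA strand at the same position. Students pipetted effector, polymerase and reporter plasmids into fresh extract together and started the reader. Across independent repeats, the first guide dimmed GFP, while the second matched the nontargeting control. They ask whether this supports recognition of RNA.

Check the order of addition before interpreting an undimmed well. Expressing Csm ahead of its reporter can erase repression, even though the same step strengthens Cascade, and a late target can also hide activity. Here the plasmids entered together, the site is early, and the first guide works. The ordinary calculation applies.

Each endpoint reading is the sum of extract background and light from accumulated GFP. Call the background b, measured from mix alone, and the uninhibited GFP signal g. The nontargeting reading is then b + g. A guide that leaves a fraction f of expression gives b + fg. Solving gives f = (guide reading − b)/(nontargeting reading − b).

Now consider what each guide can bind. The first can pair with the message, so RNA recognition predicts f below one. The template-strand guide has the same sense as the message and cannot pair with it, so the prediction is f near one.

Both predictions hold, and the students can report support for RNA recognition. Fluorescence alone cannot tell them whether the ensuing repression comes from RNA cleavage or from Cas10 cutting DNA.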